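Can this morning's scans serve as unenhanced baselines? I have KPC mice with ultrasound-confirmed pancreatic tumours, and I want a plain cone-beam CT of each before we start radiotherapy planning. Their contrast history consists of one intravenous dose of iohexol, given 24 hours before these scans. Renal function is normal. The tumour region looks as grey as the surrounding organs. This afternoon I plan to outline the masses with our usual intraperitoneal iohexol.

Best answer: Yes, use them as baselines. An earlier injection matters when the agent lingers. Fenestra LC, an iodinated lipid used for liver imaging, builds up in KPC tumours by the next day and can remain visible for at least six days. A scan within that period could not be treated as unenhanced.

Your animals have received only iohexol. Given intravenously, it clears rapidly through working kidneys and does not enhance these tumours, so yesterday's dose will have no meaningful effect on today's soft tissue. A tumour that blends into its neighbours is just what a plain scan should show. You need no extra washout period or replacement baseline.

Carry on this afternoon with 250 µl of iohexol intraperitoneally, and acquire the planning image at around eight minutes. The fluid will outline the organs and the mass, and your ultrasound will tell you which outline is tumour. Give a fresh injection at each later session, because the effect fades within 30 to 60 minutes.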